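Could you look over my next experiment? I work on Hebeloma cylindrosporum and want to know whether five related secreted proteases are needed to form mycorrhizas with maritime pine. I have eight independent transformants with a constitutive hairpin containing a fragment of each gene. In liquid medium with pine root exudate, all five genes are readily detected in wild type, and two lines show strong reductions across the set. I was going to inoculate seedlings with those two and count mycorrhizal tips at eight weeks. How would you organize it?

Keep all eight lines for now, and make your selection from RNA taken from colonized pine roots. Targets silenced in liquid can escape in a host or climb above wild type, despite a constitutive hairpin. Cross-regulation among the genes is one possible reason, and exudate does not reliably reproduce a living root. A normal tip count would then say little about whether the family is needed.

1. Follow wild type in your actual seedling system. Choose early and established harvests that cover the induction of all five genes, including any that rise late.
2. Inoculate seedlings with all eight candidates, wild type and an empty-vector control, allowing at least three biological replicates per harvest. Use free-living cultures only for comparison and to spot growth defects.
3. Quantify each protease transcript and any untargeted paralogs in colonized tissue. Place primers outside the cloned fragments, and use stable references that do not amplify from pine.
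4. Take target Cq minus mean reference Cq as ΔCq. Subtract the ΔCq of wild type on pine at the same harvest to get ΔΔCq. If efficiencies are near 100%, the fraction remaining is 2^(−ΔΔCq).
5. Choose several lines from these root values, examining each gene separately. Four low values can mask one high value in an average. Weigh abundance as well, because a sharply induced transcript may still be scarce.
6. If the same genes escape throughout, make a new construct or confine your conclusion to those that stayed silenced.
7. Repeat the expression measurements during the eight-week experiment. Assay total protease activity if feasible, since it may drop much less than the transcripts. Trust a change in tip counts only when independent lines agree.

The evidence for this behavior is thin and comes from pathogens, so your mutualist may differ. Comparing your liquid and root values will show whether it does. Your lines may also all behave alike, in which case the screen could reveal a poor construct without offering a better candidate.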